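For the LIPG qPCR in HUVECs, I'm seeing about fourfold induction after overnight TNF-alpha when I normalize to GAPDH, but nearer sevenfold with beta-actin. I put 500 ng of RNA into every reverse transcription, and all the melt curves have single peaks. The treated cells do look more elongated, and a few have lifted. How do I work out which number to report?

Start with the raw Ct values for GAPDH and beta-actin in treated and control cells. Since you loaded equal RNA, a good reference should barely move. The gap between fourfold and sevenfold means your references shift about 0.8 cycles relative to each other, so I wouldn't report either number yet.

My first suspect is a fall in beta-actin, which would inflate the induction, since the elongation shows that the cells are remodeling their cytoskeleton. However, inflammatory stimulation can also raise GAPDH, which would understate it, and both may be happening.

1. Compare the Cts across your biological replicates. If actin comes up about 0.8 cycles later with TNF while GAPDH holds, fourfold is the better estimate. If GAPDH comes up earlier while actin holds, sevenfold is. If both come up later, check RNA integrity and quantification.

2. Run two or three more references on your existing cDNA, such as RPLP0, TBP and HPRT1. Avoid B2M, which can respond to TNF. Rank them with geNorm or NormFinder, then normalize to the geometric mean of the best two or three.

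3. Run a cDNA dilution series for each primer pair if you haven't already. Single melt peaks support specificity but don't establish efficiency. Aim for 90 to 110%, and use efficiency-corrected calculations if the pairs differ.

4. Next time, rinse off floating cells before lysis. Elongation and a little lifting are normal with TNF, but if losses grow, lower the dose or shorten the treatment.

Report the value from the validated references, with at least three independent experiments and statistics done on the delta Ct values. If no reference holds steady, normalize to fluorometrically measured RNA input, with a spike-in RNA to check reverse transcription.

If you need to present it before then, say that LIPG rose four- to sevenfold depending on the reference, and show both. The induction holds either way.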